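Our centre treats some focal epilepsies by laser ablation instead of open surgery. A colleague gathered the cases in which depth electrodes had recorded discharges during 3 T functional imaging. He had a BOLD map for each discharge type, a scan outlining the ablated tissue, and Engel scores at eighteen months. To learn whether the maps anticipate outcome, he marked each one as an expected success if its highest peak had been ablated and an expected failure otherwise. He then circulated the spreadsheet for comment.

A quick result from this spreadsheet would forecast failure for people who may do well. Implanted contacts attenuate signal within roughly 2 cm, so the important activation may be broken up or ranked second. Patients often do well when a weaker cluster is removed, and counting them as expected failures can leave about four in ten failure predictions wrong. I recommend redoing the analysis as follows.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Call the peaks of the two strongest clusters z1 and z2. Medium confidence requires 0.0813·z1 + 0.6135·(z1 − z2) > 1, and high confidence requires 0.025·z1 + 0.080·(z1 − z2) > 0.302. Keep maps reaching at least medium confidence, and expect to lose about half.

Coregister the ablation and assign each map a category.

- A fully concordant map has its maximum's peak voxel inside the ablation.
- A partially concordant map has that peak outside but within 2 cm, with its cluster overlapping the ablation.
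- A partially discordant map has its maximum cluster entirely spared and another significant cluster ablated.
- A fully discordant map has no significant cluster ablated.

Compare only the two full categories, using Fisher's exact test on Engel I–II versus III–IV. Tabulate the partial categories separately, expecting a large minority of maps there, and pool them only as a sensitivity analysis.

For individuals, report full discordance as suggesting poor outcome and both partial categories as indeterminate, however distant the spared peak. Partial discordance is not established as favourable, and even full concordance does not promise success.

Finally, repeat the classification at other thresholds, see whether ablated secondary clusters lie near contacts, and inspect every confident map from each patient for a second, untreated focus. The evidence is thin, comes from resections and is mixed between laboratories, so check each category against our own ablation outcomes before relying on it.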